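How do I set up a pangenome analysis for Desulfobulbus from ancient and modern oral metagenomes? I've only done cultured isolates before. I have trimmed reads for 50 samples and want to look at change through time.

I'd build the pangenome from good genomes, then map all 50 samples against it. Unlike isolates, metagenome-assembled genomes (MAGs) are incomplete and can blend strains, so a missing gene often means missing data.

First, map competitively to Desulfobulbus oralis and its relatives to see which samples are usable. Treat those species labels as provisional, because unnamed species map to their nearest relative. For ancient reads, use bwa aln with -n 0.01 -l 1024, deduplicate and check damage with mapDamage.

Assemble samples above about 10x individually with MEGAHIT and bin with MetaBAT2. The nf-core/mag pipeline does both, and its ancient DNA mode corrects damage-related errors. Keep bins over 90% complete and under 5% contaminated by CheckM2, and classify them with GTDB-Tk. Add public isolates and MAGs from across the genus, group at 95% ANI and check that the groups form clades. Annotate with Bakta and run Panaroo per species in sensitive mode, since strict cleaning can discard real genes from fragmented assemblies. If few MAGs pass, use public genomes alone, accepting that you'll miss novel genes and species.

Next, remap competitively to one genome per group to assign species and flag mixtures, then map to the gene catalogue. In samples above about 5x, start by calling genes present at 70% breadth and a depth comparable to core genes. Leave borderline cases unknown.

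For change through time, work within each species, since pooling can make a shift between sister species look like gene gain or loss. Build a core SNP tree with recombination masked, and test gene frequencies against date, allowing for lineage, site and depth. Shorten and downsample your modern reads to match the ancient ones, as any trend this reproduces is probably preservation.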